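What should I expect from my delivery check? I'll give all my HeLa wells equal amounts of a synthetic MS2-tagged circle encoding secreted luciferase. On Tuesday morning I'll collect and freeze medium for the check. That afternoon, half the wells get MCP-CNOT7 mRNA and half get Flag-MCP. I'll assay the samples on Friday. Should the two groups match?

You are treating a reporter as neutral in an experiment where an enzyme can dock on its RNA, and lacking that enzyme's substrate is no guarantee of safety. Tethered CNOT7, like DCP1A, can cut a synthetic circle's output by over 90%, probably by bringing in other factors. That is more than the 40% or so from the circle-decay factor YTHDF2 on plasmid-derived circles.

Your cells may well be repressed by Friday. To affect this check, however, the fusion would have to be present while the sampled luciferase was being made, and your medium is frozen before it arrives. Expect the groups to match within ordinary well-to-well scatter, and read the values as delivery baselines without correction.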